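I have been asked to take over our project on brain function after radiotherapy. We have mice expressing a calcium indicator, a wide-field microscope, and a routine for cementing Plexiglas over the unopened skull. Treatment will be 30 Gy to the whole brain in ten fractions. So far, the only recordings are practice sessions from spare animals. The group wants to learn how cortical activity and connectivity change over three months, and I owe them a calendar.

My instinct is to record each mouse before treatment, but that puts the window in the beam. A course like this can degrade the assembled window, however well acrylic alone tolerates radiation. Added background and blur would shrink ΔF/F, and poorer signal-to-noise would weaken correlations. I would call that brain injury. The baseline would predate the damage and sham windows would escape it, so both controls would seem to support me.

The window therefore has to go on after treatment, and a separate cohort has to replace the baseline. That settles the calendar.

1. I will randomize mice of the same age to radiation or sham anesthesia.
2. With no implants present, I will give 3 Gy on each of ten weekdays, counting the last as day 0.
3. I will fit windows in both groups around days 7–14, provided scalps and weights allow. That gap is a practical guess and has not been validated.
4. Once the mice recover, I will spend a week accustoming them to head fixation.
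5. I will image both groups near days 28, 56 and 84. Recording controls only once would mix treatment with the aging of mice and windows.
6. At each visit, I will check raw fluorescence, reflectance and vessel sharpness at fixed settings.
7. I will correct for hemoglobin absorption and then compare spectra and networks between groups.

If power drops evenly across frequencies, I should suspect optics. If particular bands drop while remaining above the noise floor, biology is more likely.

I should tell the group that the evidence for window damage is slight, with no established size, mechanism or dose threshold. It may not apply to glass or to a beam that misses the implant. If they insist on baselines, I first need to show that exposed and sham windows remain optically equivalent in living mice for the full three months.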